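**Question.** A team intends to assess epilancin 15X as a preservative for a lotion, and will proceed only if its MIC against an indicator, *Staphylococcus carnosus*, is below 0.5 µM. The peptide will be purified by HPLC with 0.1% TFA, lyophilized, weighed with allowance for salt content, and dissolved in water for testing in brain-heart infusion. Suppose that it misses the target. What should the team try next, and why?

**Model answer.** The procedure treats the material accompanying the active compound as dead weight. Allowing for that weight gives the right number of molecules, but it assumes that they work equally well whatever they are paired with. Where a partner ion left by processing affects activity, arithmetic cannot undo the effect.

Epilancin 15X is strongly cationic, and here its partner is trifluoroacetate from the eluent. Lyophilization removes only the free acid. It is an empirical finding, still unexplained, that this salt gives markedly higher MICs, even though micromolar trifluoroacetate does not itself affect growth. The team could thus abandon a candidate that really meets its criterion.

Before altering the peptide or dropping the project, they should exchange trifluoroacetate for chloride and retest. The solid is dissolved in 2 mM HCl, at around 3 mL per mg, frozen in liquid nitrogen and lyophilized overnight, at least three times in all. Water alone will not displace the counterion, and much stronger acid risks damaging the dehydroamino acids. The peptide is dissolved in sterile water only after the final round, and its concentration is measured again. With 10⁵ CFU/mL and 18 hours at 37 °C, the MIC should then be near 0.16 µM.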